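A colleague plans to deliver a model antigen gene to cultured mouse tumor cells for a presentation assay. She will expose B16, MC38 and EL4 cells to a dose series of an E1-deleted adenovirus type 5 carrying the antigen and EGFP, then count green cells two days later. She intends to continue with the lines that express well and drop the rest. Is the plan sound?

The plan is sound. Dropping a line for lack of fluorescence becomes a mistake in a different setting, when the virus retains E1A and the question is whether tumors respond through the immune system. B16 with the oncolytic ZD55 backbone is the established case. Its cultures stay essentially dark while expressing E1A, and its injected subcutaneous tumors respond strongly in immunocompetent mice.

Her vector is E1-deleted, so it has no E1A for the reporter to overlook. Its whole job is to make the cells express a delivered gene, and EGFP reports transgene expression. A line that stays dark has failed the requirement of her assay. An E1A blot would have nothing to detect, and treating tumors would spend animals on a question she is not asking.

She should set the fluorescence gate on unexposed cells of each line, measure the positive fraction among live cells, and choose a dose that gives good expression with healthy cultures. She can then take the bright lines forward and drop the dark ones as planned.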